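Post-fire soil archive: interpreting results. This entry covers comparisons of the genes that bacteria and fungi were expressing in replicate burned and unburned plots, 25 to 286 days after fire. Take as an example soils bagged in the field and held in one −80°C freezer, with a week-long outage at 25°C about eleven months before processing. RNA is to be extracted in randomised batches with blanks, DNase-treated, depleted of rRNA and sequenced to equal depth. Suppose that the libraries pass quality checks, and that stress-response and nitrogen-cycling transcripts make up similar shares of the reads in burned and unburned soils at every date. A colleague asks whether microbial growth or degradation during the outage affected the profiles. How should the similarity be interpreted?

My first thought is that growth or DNA breakdown during the thaw could have altered which organisms appear to be present. A week at 25°C allows some growth, especially on nutrients released by freeze-damaged cells. Still, soil holds a large, slowly changing stock of DNA, so broad differences in composition might well survive. But I am measuring messenger RNA, which typically lasts minutes in bacteria and minutes to hours in fungi. A week is roughly tens to thousands of half-lives. In soil moist enough for activity, nearly all the field transcripts would have been destroyed and replaced by whatever the survivors were expressing in the bag.

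Could that error cancel because every sample shared the freezer? It would if the outage merely scaled each transcript by the same factor in both groups. Here, though, the original signal is overwritten. Field differences in temperature, sunlight and supply from living roots gave way to shared thaw injury, darkness, a flush of dead-cell nutrients and perhaps falling oxygen. Stress and nitrogen-cycling genes respond directly to those conditions, so I would expect them to be pushed towards a common pattern. Lasting differences in pH, ammonium or community membership could still affect expression, but that would describe the incubation.

The quality checks don't reassure me, because newly made RNA produces perfectly good libraries. Blanks and randomised extraction only address what happened afterwards. Very dry samples might have retained more original RNA, but I can't assume that across all plots and dates.

So I would tell my colleague that the profiles were very probably affected, chiefly through RNA turnover, which requires no growth at all. The similarity describes soils after a shared week of warm storage and cannot show that fire left these activities unchanged or that they had recovered by day 25. Answering that needs material that stayed frozen or new sampling. I would use this archive for cautious DNA comparisons and stable soil properties.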